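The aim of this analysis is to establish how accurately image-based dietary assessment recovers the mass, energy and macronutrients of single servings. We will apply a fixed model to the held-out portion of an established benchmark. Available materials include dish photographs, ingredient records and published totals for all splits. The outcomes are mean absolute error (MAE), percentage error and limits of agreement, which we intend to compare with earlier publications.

The benchmark's references were produced by recording each ingredient's weight and summing its nutrient contributions. A single gross entry error therefore reaches several outcomes, and a few can make unchecked agreement limits mostly a measure of record keeping. Their impact here is unknown, so label review will precede any inspection of predictions.

We will tabulate quartiles, standard deviations and extremes per target and split. Dishes will be flagged for physically implausible totals, ingredient amounts far beyond ordinary portions, or disagreement between components and totals.

Each flagged dish will be compared with its photograph. Corrections will require independent evidence and trigger recalculation of mass and all nutrients. Genuine large servings will be retained, and irreparable records excluded from the corrected version only. All decisions will be logged.

Defining d as prediction minus reference, we will compute MAE = mean(|d|), percentage error = 100 × MAE / mean(reference), and limits = mean(d) ± 1.96 × SD(d) separately for each version. Original labels will support comparison with the literature, and corrected labels will support accuracy claims. Both will be reported with correction and exclusion counts, unless the review finds no errors.

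Isolated points on Bland–Altman plots will prompt inspection, but residual size will never be grounds for exclusion.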